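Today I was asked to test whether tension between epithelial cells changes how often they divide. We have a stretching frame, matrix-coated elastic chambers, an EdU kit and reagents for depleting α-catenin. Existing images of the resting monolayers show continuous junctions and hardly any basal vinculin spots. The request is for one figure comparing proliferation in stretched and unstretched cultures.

Those images tempt me to ignore the matrix, but they cannot tell me what it signals under load. Stretch can switch on focal adhesion kinase (FAK) even in such cells, promoting enough growth to hide junctional inhibition entirely. I need FAK blocked from the outset, including when I test α-catenin.

I will pair static and stretched chambers for vehicle, FAK inhibitor, inhibitor with control knockdown, and inhibitor with α-catenin knockdown. After about 40 confluent hours in normal calcium, treatment starts two hours ahead of stretch and continues throughout. I will titrate PF-573228 from 10 µM to the lowest dose that prevents the rise in basal phospho-FAK Tyr925 while sparing attachment and measurable proliferation. Stretch will be 20% uniaxial for eight hours, with 10 µM EdU during the final two.

Across four or more experiments, I will compare log(stretched/static EdU fraction). A negative value that emerges with inhibitor and disappears with α-catenin depletion would support a masked brake.

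The evidence is narrow and laboratories disagree, so I will check my result by blocking FAK another way.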